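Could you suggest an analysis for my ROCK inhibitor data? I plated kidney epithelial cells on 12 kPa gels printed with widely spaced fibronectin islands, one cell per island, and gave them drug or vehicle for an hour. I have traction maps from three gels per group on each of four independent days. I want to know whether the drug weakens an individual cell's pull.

Compare drug with vehicle directly. Average root mean square traction by gel and then by day, calculate ln(drug/vehicle) for each day, and report the mean with its confidence interval across the four days.

In epithelial sheets, control traction can drop steeply at closure while treated traction stays level, reversing a drug's effect. That calls for testing both groups at about 80% and 100% coverage. Your islands each hold one cell, so no sheet ever closes, and your question concerns individual cells. You need no coverage series. State the result for isolated cells.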